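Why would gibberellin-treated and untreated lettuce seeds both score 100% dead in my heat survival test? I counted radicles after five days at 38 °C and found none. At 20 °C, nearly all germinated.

Your seeds are probably alive. Most lettuce will not germinate above about 28 to 32 °C, a reversible block called thermoinhibition, and gibberellin alone is unlikely to overcome it at 38 °C. Counting radicles at that temperature therefore scores living and dead seeds alike.

If you still have the seeds, you can separate the possibilities in this order:

1. Move them to fresh, moist paper at 20 °C in the light for a week. Any that germinate survived and were simply inhibited.
2. Chill the remainder, moist, at 4 °C for three to five days, then return them to 20 °C with about 100 µM gibberellic acid. Prolonged heat can induce secondary dormancy, which this usually breaks.
3. Cut any holdouts and stain in 1% tetrazolium at 30 °C in the dark for several hours, alongside fresh and boiled controls. Living embryos turn red, while soft, unstained ones are dead.

For the next run, imbibe the seeds with or without gibberellin for about four hours, heat for 0, 6, 24, 72 or 120 hours, then rinse and score after a week's recovery at 20 °C. Use four dishes of 25 seeds per treatment, sealed so the paper stays wet. Compare treatments where about half the untreated seeds survive, and try 42 to 45 °C if they all do.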